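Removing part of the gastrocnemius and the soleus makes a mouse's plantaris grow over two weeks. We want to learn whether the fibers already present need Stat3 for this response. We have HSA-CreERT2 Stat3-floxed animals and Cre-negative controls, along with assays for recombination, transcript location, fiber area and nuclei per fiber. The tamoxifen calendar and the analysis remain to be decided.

A nucleus can recombine when Cre and tamoxifen are present together. In resting muscle, the skeletal actin promoter supplies Cre in fibers but is off in quiescent satellite cells, so deletion is fiber-specific.

Overload drives satellite cell progeny to differentiate and activate that promoter. Any tamoxifen still available can then apparently recombine them, probably before fusion. A growth deficit would have two possible sources, and the unwanted one can be large, since failed fusion may cost over half the gain in fiber area.

We cannot keep the promoter off, so we must remove the drug. This gives the central rule: administer five daily doses on days −18 to −14, operate on day 0, and never redose. The interval is a cautious choice, and stable proteins may need longer to decay.

The price is that arriving nuclei carry intact alleles. Let sham fibers contain N0 nuclei, of which a fraction e is recombined. Determine e in unoperated muscle, where recruited cells cannot confuse it. Assuming the original nuclei persist, an overloaded fiber with N1 nuclei still has e × N0 recombined ones. Therefore:

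Unrecombined fraction = (N1 − e × N0)/N1 = 1 − e × N0/N1.

For illustration, e = 0.95, N0 = 200 and N1 = 280 give about one third. Most fibers gain nuclei within two weeks, although BrdU in single sections misses much of this. Because intact alleles do not tell us transcript levels, also measure Stat3 within fibers by in situ hybridization.

Compare cross-sectional areas, since weight can rise without hypertrophy, and identify new fibers by embryonic myosin around day 7, before it fades. Reduced growth now points to existing fibers, whereas normal growth with considerable re-expression settles nothing. A separate, continuously dosed arm tests fibers and progenitors together, and Pax7-CreERT2 helps separate their roles.

The premise of progenitor deletion has only indirect support, with mixed results elsewhere. Test it in sorted myogenic cells, including differentiating cells, on days 3–7. Tamoxifen-dependent recombination in the pretreated arm means that the washout must be longer.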